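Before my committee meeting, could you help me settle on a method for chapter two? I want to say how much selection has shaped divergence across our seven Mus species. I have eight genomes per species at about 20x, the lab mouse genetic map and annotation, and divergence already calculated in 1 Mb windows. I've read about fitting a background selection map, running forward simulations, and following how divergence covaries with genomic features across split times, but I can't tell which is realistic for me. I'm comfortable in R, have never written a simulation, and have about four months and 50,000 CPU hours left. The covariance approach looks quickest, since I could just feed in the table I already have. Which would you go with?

I'd fit a background selection map. It addresses "how much" with a number, uses your polymorphism data, and fits your time. Covariances are quick, but mutation rate variation and GC-biased gene conversion also shape them, so turning them into an amount of selection usually takes simulations.

Spend the first month calculating predicted diversity reduction, B, with existing software such as calc_bkgd, using exons, conserved elements, the mouse map and a grid of selection strengths and deleterious mutation rates. In month two, fit it to neutral diversity in R, starting with one species, controlling for mutation rate with divergence to rat, and testing on held-out chromosomes. In month three, model each pair's divergence as accumulation since the split plus an ancestral component scaled by B, with block bootstrap intervals. That leaves a month to write and should use a fraction of your CPU hours.

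Tell the committee that this estimates the effect of linked selection in the ancestors, can absorb some effects of sweeps, and assumes that the map holds across Mus at megabase scales.

Do run the covariances this week as a preliminary figure. Fast-diverging chromosome ends can make covariance with recombination rise with split time while the interior's is negative and falling. That may not hold in Mus, so check each chromosome both whole and on its middle half. The covariances are also your descriptive fallback if no fit works by week six. Forward simulations become worthwhile if you must separate sweeps from background selection and can borrow a working SLiM pipeline.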